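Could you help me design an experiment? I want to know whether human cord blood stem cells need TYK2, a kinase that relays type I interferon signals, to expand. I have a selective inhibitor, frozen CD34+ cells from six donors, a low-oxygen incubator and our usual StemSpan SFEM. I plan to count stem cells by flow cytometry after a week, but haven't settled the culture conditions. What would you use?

Start from the fact that you'll disable one component and measure something that several can maintain. When another takes up the load, the first gets too little credit. People studying the nuclear lining meet this with lamin mutants, which can look properly installed despite assembling poorly, since a fatty tail tethers them to the membrane. The fault shows when the tail is removed.

Your tether could be cytokines that signal without TYK2. Mouse cells in SFEM differentiate and release inflammatory cytokines, probably enough to replace some blocked interferon-related signalling. That may not hold for human cells or your kinase, but if it does, you'd wrongly dismiss TYK2.

Albumin-containing media can conceal this kind of stem cell dependence, and escalating the inhibitor may not uncover it. Split each donor between SFEM and an albumin-free polyvinyl alcohol (PVA) medium adapted for human cells, first checking that untreated cells grow and that inflammatory cytokines really are lower. Titrate in PVA, then compare absolute stem cell counts against vehicle in both media. If loss appears only in PVA, check target inhibition in each, because albumin might simply be binding your drug.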